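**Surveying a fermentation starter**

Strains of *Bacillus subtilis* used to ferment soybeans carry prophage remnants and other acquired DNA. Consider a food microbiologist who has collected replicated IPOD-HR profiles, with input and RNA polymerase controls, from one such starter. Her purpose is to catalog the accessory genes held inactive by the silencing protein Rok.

A catalog of peaks would omit Rok domains, which are depleted from the interphase and score negative. Similarly, in *Vibrio cholerae*, AT-rich islands overlapping H-NS often fall below zero, while GC-richer, metabolism-enriched domains rise above it.

Run the domain caller on both the original and the inverted scores, calculating thresholds separately. Retain quiet negative domains only when depletion precedes polymerase subtraction, since that correction can depress active genes. Verify the sign at known Rok targets, and treat new assignments as provisional pending binding or deletion evidence.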